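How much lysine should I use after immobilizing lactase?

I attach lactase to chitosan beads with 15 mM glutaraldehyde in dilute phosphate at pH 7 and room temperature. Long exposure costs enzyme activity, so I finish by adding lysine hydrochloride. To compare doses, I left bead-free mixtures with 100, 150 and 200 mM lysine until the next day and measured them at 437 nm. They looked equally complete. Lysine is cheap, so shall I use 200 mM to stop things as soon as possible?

Best answer: Your readings show where the reaction ends, but your enzyme cares how soon it gets there. Doses that agree the next day can differ considerably in the first half hour.

The strongest dose may be the slowest. With 200 mM lysine hydrochloride you also add 200 mM chloride, and salt seems to hinder this reaction. In a weak buffer like yours, color may form fastest around 50 mM. That figure has little testing behind it, so find your own best dose this way.

1. Bring the lysine stock to your working pH. Set up replicate tubes at 20, 50, 100, 150 and 200 mM with the glutaraldehyde, buffer, background salt and temperature you really use. Watch for pH drift. Leave out the beads, which scatter light.
2. Alongside them, run 50 mM lysine hydrochloride supplemented with 150 mM NaCl. If it lags like the 200 mM tubes, salt is at least partly responsible, although this won't separate chloride from ionic strength in general.
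3. Measure at 437 nm, subtracting the baseline, at five-minute intervals through 30 minutes and again at one and 24 hours.
4. Call the plateau common to the high doses A∞, and compute apparent conversion as A(t)/A∞ for every tube. Scaling each tube to its own plateau would make an incomplete low-dose reaction look finished.
5. Pick the dose that gets furthest within the exposure your lactase can stand, including both coupling and quenching. Switching to free-base lysine won't avoid the chloride if you neutralize it with HCl.
6. Try that dose on real beads, wash them, and make sure their firmness or appearance stops changing. Diffusion into beads can shift the best concentration.

Even a good half-hour quench may reach only about three-quarters apparent conversion, so allow for some continued cross-linking. Also, some adducts have no color, so slower yellowing does not prove slower capture. Measure remaining aldehyde directly, and believe that assay if the two conflict.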